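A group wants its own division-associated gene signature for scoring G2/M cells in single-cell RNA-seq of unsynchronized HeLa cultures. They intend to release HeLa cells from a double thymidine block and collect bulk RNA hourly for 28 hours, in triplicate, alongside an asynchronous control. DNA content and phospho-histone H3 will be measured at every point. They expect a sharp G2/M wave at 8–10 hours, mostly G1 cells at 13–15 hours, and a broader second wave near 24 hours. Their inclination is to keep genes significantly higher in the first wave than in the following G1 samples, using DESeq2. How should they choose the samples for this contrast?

The first wave and the following G1 samples differ in phase, but also by about five hours of recovery from thymidine. The block causes prolonged replication stress, and the resulting transcripts need not vanish on release. Suppose one is induced eightfold and its excess halves every four hours. It would sit at about 2.5 times baseline at nine hours and 1.6 times at fourteen, giving a 1.5-fold apparent G2/M enrichment with no connection to division. With triplicates at several time points, DESeq2 could readily call that significant. Such a gene would then score stress in unsynchronized cells.

The second wave separates these explanations. A recovery transcript should keep falling or level off between 14 and 24 hours, whereas a mitotic transcript should rise again. Lost synchrony will weaken that rise, but probably not erase it. For a gene expressed fivefold higher in G2/M, samples containing 80%, 10% and 40% G2/M cells would give relative levels of 4.2, 1.4 and 2.6. The rebound is still nearly twofold. Simply pooling the two waves would be less safe, because a large first peak could carry a gene that never returns.

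Mistimed sampling is little worry, since hourly DNA content and phospho-histone H3 will locate the actual peaks. The asynchronous control shows baseline expression, but its mixture of phases makes it a poor denominator. There is also S phase to consider: perhaps a quarter to a third of the cells eventually scored will be replicating, and the broad second wave will contain many such cells. A gene that is merely low in G1 could therefore pass at both peaks without distinguishing G2/M from S.

The group should choose its windows from the measured phase markers, contrast each G2/M wave separately with the intervening G1 samples, and include replicate in the design. Keep genes significantly higher in both, accepting a smaller fold change in the second, and drop any that are as high in the S-rich samples preceding the second wave as in that wave itself. All of these samples are already in the planned collection.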